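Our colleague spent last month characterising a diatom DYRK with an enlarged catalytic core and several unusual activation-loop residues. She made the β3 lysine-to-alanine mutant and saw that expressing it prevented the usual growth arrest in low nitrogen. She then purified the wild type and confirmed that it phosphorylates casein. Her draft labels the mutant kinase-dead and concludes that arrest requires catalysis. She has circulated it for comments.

The label needs a measurement, because the mutant protein was never assayed. It would be a fair assumption for a conventional kinase, but a divergent DYRK can keep something like half its activity without this lysine. How widely that holds is unknown.

Preventing arrest does not settle the matter. A partly active protein can interfere strongly, perhaps by occupying partners, while nearly inactive ones may leave the response intact.

The main revision is to purify the lysine mutant alongside an activation-loop tyrosine-to-phenylalanine mutant, mutants of the unusual loop residues and a catalytic-aspartate mutant. She should run replicated casein reactions with equal enzyme, within the linear period, including wild type and a mock preparation. From unsaturated bands, she should plot 100 × (mutant − mock) / (wild type − mock) on one linear axis. Only a well-behaved protein near background earns the label.

She should then set each mutant's activity beside its phenotype and expression, including total transcript in case the endogenous gene is turned down. Any arrested line needs a viability test, since toxicity could pass for signalling.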